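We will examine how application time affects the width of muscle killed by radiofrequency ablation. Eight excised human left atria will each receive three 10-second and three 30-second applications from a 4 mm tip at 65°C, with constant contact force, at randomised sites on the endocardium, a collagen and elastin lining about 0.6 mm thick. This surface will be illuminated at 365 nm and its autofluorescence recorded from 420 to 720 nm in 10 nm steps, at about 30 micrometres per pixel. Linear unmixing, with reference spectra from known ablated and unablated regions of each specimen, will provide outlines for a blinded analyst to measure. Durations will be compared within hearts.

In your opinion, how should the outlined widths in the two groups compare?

Radiofrequency lesions grow as heat conducts outward, and at 10 seconds they are still well short of their 30-second size. Coagulated muscle loses NADH fluorescence and scatters more light, altering the spectrum returned through the endocardium. Could that lining distort the outlines? It contributes much of the fluorescence and may soften edges by roughly a few tenths of a millimetre, but these lesions are several millimetres across. Both durations are also viewed through similar lining, at randomised sites in the same hearts, so any edge offset should largely cancel. With temperature and force fixed, the 30-second applications should give wider outlines than the 10-second applications.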